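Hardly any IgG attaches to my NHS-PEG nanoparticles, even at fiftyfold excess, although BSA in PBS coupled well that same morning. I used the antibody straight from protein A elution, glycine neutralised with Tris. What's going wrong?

The glycine and Tris are almost certainly quenching your NHS esters. Both are primary amines, and at around 100 mM they vastly outnumber the antibody's lysines, even at your fiftyfold excess. The BSA worked because it was in PBS.

Exchange the IgG into PBS using two successive desalting spin columns, since one pass can leave enough amine to compete. For larger volumes, dialyse against three changes of buffer. If the antibody is dilute, four or five tenfold washes in a 30 kDa centrifugal filter will let you concentrate it too. Check recovery at 280 nm and aim for 1 to 2 mg/mL or more.

Use fresh particles, as the previous ones are now capped, and suspend or activate them just before use because the ester hydrolyses in water. Couple at pH 7.5 to 8.3 for two hours at room temperature, then quench with 50 mM Tris. Run BSA alongside again: if that also fails, suspect hydrolysed particles, and if only the IgG lags, exchange it once more and concentrate it.

For future preps, elute with citrate at about pH 3 and neutralise with phosphate or carbonate, which keeps amines out altogether.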